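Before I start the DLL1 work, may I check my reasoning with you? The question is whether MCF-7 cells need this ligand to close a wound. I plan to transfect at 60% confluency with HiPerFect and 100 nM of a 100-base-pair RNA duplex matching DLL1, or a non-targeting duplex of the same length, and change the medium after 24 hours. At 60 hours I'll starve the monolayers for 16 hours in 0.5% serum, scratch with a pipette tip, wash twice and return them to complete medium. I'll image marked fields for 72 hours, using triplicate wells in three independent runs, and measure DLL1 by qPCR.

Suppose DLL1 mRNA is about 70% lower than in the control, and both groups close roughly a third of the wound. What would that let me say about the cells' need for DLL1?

The comparison assumes that whatever transfection does to both groups cancels, leaving only the effect of DLL1. That holds if the shared disturbance is mild and the control cells still migrate normally.

Stress from HiPerFect and a fairly high RNA dose is one possible disturbance. With an ordinary siRNA, it would usually be modest, particularly after a medium change and two further days, and the matched control would largely account for it.

The length of these duplexes matters much more. Conventional siRNAs are about 21 base pairs long, partly because double-stranded RNA beyond roughly 30 base pairs activates mammalian antiviral defences. A 100-base-pair duplex delivered at 100 nM is likely to engage PKR, RIG-I-like receptors and OAS/RNase L in MCF-7 cells, causing translational inhibition, interferon signalling, growth arrest and some death. Both groups would suffer this, but it need not cancel. If antiviral stress already limits migration and proliferation, removing DLL1 may have little further effect, even if healthy cells depend on it. MCF-7 cells are slow migrators, so one-third closure does not prove such suppression, but the design has no healthy baseline to exclude it.

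The qPCR result does not rescue the comparison. Dicer can process some of the long duplex into active siRNAs, so the 70% reduction may be specific, yet it shows neither that the cells are healthy nor that enough DLL1 protein has disappeared.

The result would therefore not show that DLL1 is dispensable. The likeliest reading is that both groups were impaired by long double-stranded RNA, leaving the question unanswered. The experiment should use two independent 21-nucleotide siRNAs at roughly 10–25 nM, with a matched non-targeting siRNA, reagent-only wells and untreated wells. DLL1 protein, viability and an interferon-responsive transcript such as IFIT1 should be checked. Equal closure under those conditions would argue against a strong requirement for DLL1.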